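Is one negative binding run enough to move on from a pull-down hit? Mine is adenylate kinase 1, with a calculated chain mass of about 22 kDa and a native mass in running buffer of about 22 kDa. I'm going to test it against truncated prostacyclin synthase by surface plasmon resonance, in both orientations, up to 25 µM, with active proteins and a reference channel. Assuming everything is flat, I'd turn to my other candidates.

Best answer: The standard approach is to test the intact proteins and downgrade whatever fails, and its weakness is that it can miss binding by a candidate built from several subunits. Commercial glutathione S-transferase, a dimer, does exactly this with your bait. On a chip it shows no binding until a brief pH pulse halves the immobilized signal. That is why a stable oligomer deserves a pulse and a controlled retest before rejection.

Your two masses match, though, so your candidate is a monomer. It has no partner subunit to shed and no surface hidden between subunits. If the pulse works by uncovering such a surface, it has nothing to offer you. If it works by making protein sticky, it would only give you an artifact.

Run the concentration series you describe and subtract the reference as usual. If both orientations are flat, write "no direct binding detected up to 25 µM," which leaves room for an indirect association in the lysate. Then lower this hit's priority and start on the next candidate.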